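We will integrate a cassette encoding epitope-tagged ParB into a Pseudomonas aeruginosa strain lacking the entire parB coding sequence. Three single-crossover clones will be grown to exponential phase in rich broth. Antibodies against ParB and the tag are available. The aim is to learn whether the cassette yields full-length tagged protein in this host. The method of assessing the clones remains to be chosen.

Confusion with native ParB is the obvious worry, but this host cannot make any.

Judging an added gene by its product can also exaggerate success when function needs further steps. B cells, for instance, can fire an early signal after IL-13 and still fail to mount the later response. Similarly, parB integrants with normal-looking ParA and ParB can segregate and swim poorly, so tests of causation call for restoring the native locus. Your clones may well stay defective, but that cannot change whether they contain full-length protein. An ordinary Western blot answers your question.

1. Load equal total protein from the clones, deletion host and wild type.
2. Probe duplicate blots for ParB and the tag.
3. Accept clones in which both antibodies detect a band of the predicted size that the host lacks.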